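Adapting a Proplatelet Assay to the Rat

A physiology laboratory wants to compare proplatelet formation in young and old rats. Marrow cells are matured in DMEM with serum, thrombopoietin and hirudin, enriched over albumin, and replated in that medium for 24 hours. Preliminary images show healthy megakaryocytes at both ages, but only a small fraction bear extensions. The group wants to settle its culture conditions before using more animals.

Replating in serum may be limiting the count. Mouse megakaryocytes matured in serum form proplatelets more often when it is withdrawn directly after enrichment, apparently through G1 arrest, and marrow cells then no longer require hirudin. Results vary across laboratories, and a benefit in rats cannot be assumed.

To check, mature at least three independent preparations normally, enrich them and wash without serum. Immediately place half of each in warm, serum-free DMEM and half in complete medium, matching thrombopoietin. Adopt the switch if both the percentage and number of proplatelet-bearing cells are higher at 24 hours and viability holds.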